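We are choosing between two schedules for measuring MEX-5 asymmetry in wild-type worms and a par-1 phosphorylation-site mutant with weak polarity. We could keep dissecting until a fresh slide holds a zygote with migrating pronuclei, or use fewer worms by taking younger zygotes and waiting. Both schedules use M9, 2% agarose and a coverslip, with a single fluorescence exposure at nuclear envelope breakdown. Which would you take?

Most people would worry about bleaching during the longer session, but with one exposure per embryo that is the same either way. The real difference is where the cell does its early organizing: in its natural surroundings or in your preparation. Even gentle preparations impose some stress. A robust process can hide that stress while a marginal one responds to it, maybe because a second supporting mechanism is gone. A well-behaved control therefore can't vouch for the mutant.

On the waiting schedule, zygotes establish polarity while pressed between pad and glass. Wild type generally tolerates this, whereas a weak par-1 mutant can become variable. This rests on experience with a single allele, and neither the size nor the sign of the error is established. You would risk reporting an unreliable gradient as the consequence of losing that phosphorylation site, when some of the unreliability came from mounting.

Take the first schedule, so that polarization happens in the uterus. What counts is the stage when compression starts, so note when the coverslip meets the pad, look immediately in transmitted light, and record the delay. Keep a zygote if its maternal pronucleus is already heading for the paternal one, or if it is further along but hasn't passed envelope breakdown. Two separate pronuclei alone don't qualify it. Use that cutoff for both genotypes before taking any fluorescence image, and when a slide offers only younger or uncertain embryos, make another.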